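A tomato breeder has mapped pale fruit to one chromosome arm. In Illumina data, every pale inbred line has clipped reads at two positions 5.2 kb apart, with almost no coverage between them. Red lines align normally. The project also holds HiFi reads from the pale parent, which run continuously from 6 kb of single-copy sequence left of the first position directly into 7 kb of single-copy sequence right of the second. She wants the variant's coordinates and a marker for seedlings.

Most people would take the two clipping positions as the ends of a deletion, and here that is correct. The reasoning follows from how the reads arise.

Write the reference as L, M and R, for the left flank, middle segment and right flank. A chromosome lacking M has L joined to R. A short read crossing that join matches L and then stops matching, so the aligner clips it or places its remainder on R. Reads anchored in R behave likewise. A deletion therefore predicts two sharp clusters, with depth between them near zero in homozygotes and near half in heterozygotes.

Reasoning backward from clusters can fail when carriers have sequence missing from the reference. Its reads may land on a short repeat at an intact site and be clipped where the resemblance ends. In this case, however, single HiFi molecules cross the whole variant with kilobases of unique sequence on either side. They fix its location and show L meeting R with nothing between. The ordinary call can proceed.

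1. Let a be the last retained base of L and b the first retained base of R. The deleted interval runs from a + 1 to b − 1, so its length is b − a − 1.
2. If a few identical bases at the ends allow equivalent placements, report the leftmost and note the ambiguity.
3. Place a forward primer in L and reverse primers in M and R, giving short products of distinguishable sizes. With a short extension time, the L and M pair detects the reference allele, while L and R detect the deletion. Heterozygotes give both bands.
4. Score the mapping population and check that the marker follows fruit colour.

She can report a 5.2 kb deletion relative to the reference. Showing that it causes pale fruit requires a functional test.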